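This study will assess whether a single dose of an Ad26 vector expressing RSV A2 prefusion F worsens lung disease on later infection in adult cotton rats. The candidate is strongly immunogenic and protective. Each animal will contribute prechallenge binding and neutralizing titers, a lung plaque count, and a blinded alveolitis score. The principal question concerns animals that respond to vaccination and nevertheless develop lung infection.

Rationale. The primary population is seropositive animals with culturable lung virus. A2 challenge would leave it nearly empty, because almost any responder resists the matched strain. A tenfold larger inoculum would not fill it and would tend to increase alveolitis across groups. We will therefore combine a subgroup mismatch with marginal vaccination. Mismatch alone is insufficient, as cross-protection is nearly complete from about 10⁶ viral particles (vp).

Challenge. Animals will receive 10⁵ pfu of RSV B Wash 18537 seven weeks after vaccination. Lungs will be collected five days later.

Allocation. Most vaccinees will receive 2×10⁵ to 6×10⁵ vp, weighted toward the lower dose. Because this range derives from one vaccine and one B strain, a pilot in two- to threefold steps will locate roughly 75% seroconversion for our lot. Group size will equal the required primary population divided by its pilot fraction, plus a margin. Protective-dose groups will remain, since enhanced pathology can occur without culturable virus.

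Classification. Either binding or neutralizing antibodies before challenge will establish seropositivity. Seronegative infected, seropositive infected, and seropositive protected animals will be analyzed separately.

Comparisons. The study will be valid only if formalin-inactivated vaccine produces significantly more alveolitis than both mock vaccination and prior infection. Each subgroup will then be compared with all three controls. Any small excess over the negative controls, which pooling could conceal, will be reported alongside its distance from the positive control.

Matched arm. If A2 challenge is required, we will add lung NS1 RT-qPCR normalized to beta-actin. Positivity will require exceeding the geometric mean of mock-challenged animals plus ten standard deviations. We will check agreement with nasal titers and report RNA separately, because it does not demonstrate infectious virus.

Interpretation. Favorable findings will not exclude risk in infants.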